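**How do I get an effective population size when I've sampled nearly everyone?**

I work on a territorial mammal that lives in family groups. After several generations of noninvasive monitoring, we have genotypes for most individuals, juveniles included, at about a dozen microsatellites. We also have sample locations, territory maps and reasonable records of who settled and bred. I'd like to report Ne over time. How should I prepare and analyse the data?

**Accepted answer**

Use a sibship estimator, and thin close relatives only within about one home range. That distance deserves most of your attention.

You might expect a bigger radius to raise Ne, since the estimate varies inversely with sibling frequency. In nearly complete samples it can do the opposite. For wolves, 10-15 km is reasonable, while 25 km can cost you a third to almost half of the estimate. Wide thinning may delete breeders next door, or smaller samples may give smaller estimates when markers are few. Neither explanation is established, and the limited evidence may not extend to sparse sampling or large panels, so build in checks.

1. Cut your series into blocks lasting one generation.
2. Use your allele frequencies to simulate pairs of known kinship, and choose a value that identifies first-degree relatives, such as 0.45.
3. Take out one animal from each such pair found within a home range's width of each other.
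4. Give the rest to COLONY, selecting full likelihood and your species' mating system. Keep the sample on the same order as Ne.
5. Try tighter and looser radii, and publish all estimates with sample sizes. Delete equal numbers at random to see whether sample size explains any fall. Never present differences between radii as a trend.
6. Work out (kN − 1)/(k − 1 + V/k), the demographic Ne. N is your territorial adult count, while k and V are the mean and variance of lifetime offspring that became territory holders, for animals whose lives have ended.
7. Choose the radius that follows this value across blocks, using each block's last years if numbers are rising. Pack count is a rough substitute for European wolves, but other species need calibrating.

For a second opinion, apply linkage disequilibrium within local genetic groups, each fitting inside a radius of twice the mean dispersal distance. Pooling structured groups can understate Ne severalfold. With FST below roughly 0.2, add the local values and see whether the total resembles your sibship result.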